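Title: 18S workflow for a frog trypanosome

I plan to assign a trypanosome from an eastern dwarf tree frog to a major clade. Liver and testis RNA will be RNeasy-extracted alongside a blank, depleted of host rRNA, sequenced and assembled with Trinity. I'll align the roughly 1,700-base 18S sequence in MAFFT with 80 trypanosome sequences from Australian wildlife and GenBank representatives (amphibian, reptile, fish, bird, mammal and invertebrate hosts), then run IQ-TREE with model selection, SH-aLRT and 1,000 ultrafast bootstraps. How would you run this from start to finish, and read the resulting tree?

A wrong assignment despite a clean blank and strong support would most plausibly trace back to the references or the assembly, since neither check tests them.

Missing relatives can leave a query on a long branch that attaches in the wrong place. To change a major clade assignment, however, the panel would have to omit essentially the whole relevant lineage. Eighty sequences spanning amphibian, fish, reptile and other hosts make that unlikely, and 1,700 bases of 18S normally suffice at this depth. A missing closest relative would change the apparent sister taxon while leaving the clade intact.

A chimeric contig, joining host and parasite rRNA or two coinfecting trypanosomes, would also escape the blank. Frog and trypanosome 18S are very divergent, so a host join is unlikely and easily spotted, while a mixture of two frog trypanosomes would probably remain in the same major clade.

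The work can therefore proceed as planned. Extract the tissues and blank together, check RNA quality, deplete host rRNA, sequence, trim and assemble. Identify trypanosome contigs by similarity search, map reads back to confirm continuous paired coverage, and check that the blank lacks them. Align in MAFFT with the references and a few other trypanosomatids as outgroups, trim ambiguously aligned regions, and run IQ-TREE with -m MFP -alrt 1000 -B 1000. After rooting, assign the sequence to the established clade containing it with SH-aLRT of at least 80 and ultrafast bootstrap of at least 95. The likeliest result is a well-supported position among anuran trypanosomes within the aquatic clade. That assignment can be trusted even if nearby tips are poorly resolved, although 18S alone would not establish a new species.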